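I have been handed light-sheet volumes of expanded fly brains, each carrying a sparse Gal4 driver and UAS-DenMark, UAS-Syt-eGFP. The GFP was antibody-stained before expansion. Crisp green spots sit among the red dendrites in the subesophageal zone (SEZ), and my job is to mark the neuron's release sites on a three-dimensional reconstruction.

Better resolution won't tell me whether Gal4 drove that GFP. This reporter may label the SEZ on its own, however sparse the driver, and unwanted GFP would look crisp too. Support for that is only qualitative, so I'll test our stock by crossing it to flies without Gal4. Those brains must be stained, expanded and imaged alongside driver-positive ones at matching settings. I'll mark only spots that track the neuron's branches and clearly exceed the controls at that position. Meanwhile, the SEZ spots stay unassigned, although some may prove real.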